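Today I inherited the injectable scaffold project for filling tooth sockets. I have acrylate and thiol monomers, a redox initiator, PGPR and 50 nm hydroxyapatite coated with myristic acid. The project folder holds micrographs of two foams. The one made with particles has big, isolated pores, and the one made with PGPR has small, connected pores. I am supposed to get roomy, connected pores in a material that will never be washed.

These pictures arise because curing preserves the droplets. Particles hold large droplets behind sturdy shells, whereas surfactant makes smaller ones whose thin separating films open. I need both, with little PGPR.

My instinct is to put everything in one cup, but PGPR might change how the particles wet and leave me without a stable emulsion. Saving it until the end could give me sealed pores again. So I will add it with one water portion still to go, when the particles should be settled and new interface is about to form.

I will disperse initiator and 8.5 wt% particles in the monomers, then measure 1% w/v calcium chloride to make 68% of the total volume. Two thirds go in, one at a time, with 25-second bouts of hand shaking, as our centrifugal mixer may not emulsify this. Next comes PGPR at 2.5 wt% of monomer, thinned with its own weight of the recipe's thiol. Then I shake in the remaining third and cure.

Other groups have had uneven results, so I will make PGPR-first and PGPR-last controls at the same dose, look for windows by electron microscopy and try cells on unextracted pieces.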